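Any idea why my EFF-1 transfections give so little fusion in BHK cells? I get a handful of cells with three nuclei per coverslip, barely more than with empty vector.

My best bet is too little EFF-1 at the surface of neighbouring cells. It is needed in both partners, so sparse transfection gives very few fusions.

- Check efficiency and contact first with a fluorescent co-marker. If transfected cells rarely touch, optimise the DNA to lipid ratio and transfect at about 70% confluence.
- If many touch, check the construct. Sequence it, confirm it is the membrane-anchored EFF-1A isoform, and stain for any tag. Much EFF-1 normally stays intracellular, but a bulky tag can worsen trafficking. If the plasmid carries a tag or IRES-GFP, try untagged EFF-1 expressed alone, since either may mask weak fusion.
- If expressing cells round up or disappear, reduce the DNA, and compare fixation at 18, 24 and 48 hours.

Fusion is modest even when it works, so score the fraction of nuclei in multinucleated transfected cells, including binucleates. Run AFF-1 alongside as a positive control, and if only that works, request a validated EFF-1 plasmid.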